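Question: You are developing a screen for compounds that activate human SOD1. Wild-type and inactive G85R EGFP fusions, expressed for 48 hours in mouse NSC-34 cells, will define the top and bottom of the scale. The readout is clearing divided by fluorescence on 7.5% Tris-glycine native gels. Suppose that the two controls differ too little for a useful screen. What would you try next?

Model answer: The assay assumes that a band in the expected place contains only the expected molecule. Molecules that migrate alike, however, are scored together whatever their function. A long PCR product can likewise look correct yet assemble poorly in yeast, probably because some copies lack ends too short to be missed on a gel.

Here the second occupant is endogenous mouse SOD1, invisible in the fluorescence scan. Its clearing would be credited to G85R, raising the bottom of the scale, and a sound negative control might be discarded as leaky.

SOD1-EGFP and mouse SOD1 run too close on this gel to be measured separately. I would remake both controls with tdTomato, which is known from observation to separate, reserving EGFP for imaging and denaturing blots. I would add an untransfected lane, align the fluorescence and activity images, and require no clearing at the fusion positions in that lane or with G85R. I would then choose a loading at which both signals are linear and remeasure the controls, excluding the host band.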